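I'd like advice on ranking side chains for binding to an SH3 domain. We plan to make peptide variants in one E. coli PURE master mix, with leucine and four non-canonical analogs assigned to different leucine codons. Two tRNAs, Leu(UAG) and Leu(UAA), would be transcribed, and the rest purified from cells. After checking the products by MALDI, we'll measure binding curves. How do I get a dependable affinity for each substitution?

First make sure each variant is mostly the peptide you encoded. Your proposed tRNA set divides leucine codons less cleanly than a fully transcribed one, even on hyperaccurate mS12 ribosomes, so the curves could describe mixtures. Build the master mix with mS12 ribosomes and unmodified transcripts of all five isoacceptors, precharged and starting at 15 µM each. Scale for about a quarter of canonical yield. Check incorporation by MALDI, and move any tRNA that loses its codon toward 30 µM. Then quantify the verified peptides, fit their binding curves and rank the side chains.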